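Good release in simulated fed intestinal fluid looks like a promise that a drug will be absorbed after meals. Yet a tablet made with an acid-resistant polymer can pass that test and disappoint in fed monkeys, probably because their more acidic intestines leave the polymer undissolved. A result at one conventional setting may say little about performance nearby.

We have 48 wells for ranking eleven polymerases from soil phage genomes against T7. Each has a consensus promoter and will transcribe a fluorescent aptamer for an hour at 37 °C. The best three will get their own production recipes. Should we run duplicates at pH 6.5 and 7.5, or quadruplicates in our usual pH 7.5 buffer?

Quadruplicates would judge unlike candidates at one inherited setting, which handicaps whichever works best furthest from it. T7 buffer is our simulated fluid, although here the standard test hides merit where the tablet's hides failure.

Take the duplicates. Some genome-mined polymerases peak sharply near pH 6.5, and T7 buffer understates them about two- to sixfold. How many do so is unknown.

1. Use 40 mM MES at pH 6.5 and HEPES at 7.5, measured warm with NTPs and magnesium present.
2. Dilute into one neutral dye buffer before reading.
3. Rank each enzyme's best blank-subtracted signal against T7's best, discarding none until its pH 6.5 result is in.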